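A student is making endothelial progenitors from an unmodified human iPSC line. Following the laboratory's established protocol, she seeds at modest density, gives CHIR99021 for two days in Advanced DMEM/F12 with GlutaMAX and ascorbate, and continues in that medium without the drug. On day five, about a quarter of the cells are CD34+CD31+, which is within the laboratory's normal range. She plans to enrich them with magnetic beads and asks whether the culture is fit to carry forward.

**Question 1. When would this medium and a low marker fraction point to an avoidable mistake?**

They would do so if pluripotent cells were being converted solely by doxycycline-induced ETV2. In that setting, Advanced DMEM/F12 tends to leave most cells unconverted, and its insulin is part of the reason. The remedy is to seed to near confluence and give doxycycline in plain DMEM/F12 for three days. Purity can then exceed 95%, although fewer cells come out than went in.

**Question 2. Does that reasoning apply to her culture?**

It does not. Her line is unmodified, so it has no ETV2 transgene to induce. CHIR99021 activates Wnt signaling and takes the cells through mesoderm, from which only some become endothelial progenitors. Her medium and seeding density belong to that route, and a mixed population is its expected product. The advantage of plain medium in ETV2-only induction cannot be assumed to transfer. Removing nutrients and crowding the wells could cost her cells and disturb a protocol that is working normally.

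**Question 3. What should she do next?**

She should keep her conditions and enrich as planned.

1. She dissociates the culture, strains out clumps and counts viable cells.
2. She stains a small sample for CD34 and CD31, with suitable negative controls, to record the starting fraction.
3. She multiplies the viable count by that fraction. For example, 8 million cells at one-quarter purity would contain 2 million progenitors before separation losses.
4. She enriches with CD34 beads according to the supplier's instructions, then recounts and restains.
5. She replates in the laboratory's usual endothelial medium and later checks CD31, CD144 and function, since progenitor markers do not establish maturity.

If a later run falls below the normal range, she should examine stem cell quality, seeding density and CHIR99021 dose against her own protocol.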